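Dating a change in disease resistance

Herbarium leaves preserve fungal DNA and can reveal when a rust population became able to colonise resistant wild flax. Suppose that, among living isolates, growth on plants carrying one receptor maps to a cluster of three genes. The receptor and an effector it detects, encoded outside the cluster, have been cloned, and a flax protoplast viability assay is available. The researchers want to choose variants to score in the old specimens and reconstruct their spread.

Test the mapped alleles for both preventing and causing cell death before scoring any specimens. A variable locus may encode a suppressor of the response to an effector that every isolate carries. Receptor-candidate pairs would miss that activity, and a history based on the unchanging effector would wrongly suggest that nothing had happened.

Begin by checking the effector's sequence and expression in living colonisers. Then measure viability with receptor alone (B), receptor and effector (D), receptor and each allele, and all three together (S). Include alleles from colonising and blocked isolates, with constant effector dose, neutral filler DNA and receptor-free counterparts. Express rescue within each preparation as (S − D)/(B − D).

Where only the colonising allele rescues and neither affects baseline, the event to date is the spread of an active suppressor. Where only the blocked allele provokes receptor-dependent death, it is the loss of recognition.

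Verify the assignment across living isolates, then genotype both locus and effector in the specimens. Historical variants that have not been assayed should remain unclassified.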